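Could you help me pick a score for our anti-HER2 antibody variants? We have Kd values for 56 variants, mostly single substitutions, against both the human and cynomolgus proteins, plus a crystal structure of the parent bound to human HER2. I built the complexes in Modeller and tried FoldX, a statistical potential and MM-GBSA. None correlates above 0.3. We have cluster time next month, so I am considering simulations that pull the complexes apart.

Spend the first of that time on a second model builder. All three scores saw Modeller coordinates, so their failures may share one source. A close template, minimization, side-chain repair and averaging do not rule this out. Rosetta structures could lift a correlation as much as twofold, though evidence across antibodies is lacking and the mechanism is unsettled.

1. Set some variants aside for confirmation.
2. Produce about 20 models of every complex, parent included, in both Rosetta and Modeller. Use one template and one minimization protocol.
3. Run all three scores on both sets, each with its usual preparation. Correlate each variant's average with ΔG = RT ln Kd.
4. Inspect human and cynomolgus results separately, since offsets between antigens can distort a pooled correlation.
5. Plot correlation against the number of models averaged, and build more if it is still climbing.
6. Rank the six builder and score combinations by bootstrapping over variants, and test the leader on those you set aside.

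Consider pulling simulations only afterward, as they cost much more and may do no better.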